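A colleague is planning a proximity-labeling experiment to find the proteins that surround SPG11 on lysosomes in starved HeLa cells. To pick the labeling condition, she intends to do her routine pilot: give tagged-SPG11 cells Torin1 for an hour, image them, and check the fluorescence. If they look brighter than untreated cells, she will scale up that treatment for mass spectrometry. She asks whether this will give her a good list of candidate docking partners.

It would give her a list from cells in which SPG11 has been driven off lysosomes. In HeLa cells, an hour of starvation recruits the AP-5/SPG11/SPG15 complex, but Torin1 or rapamycin pushes it below the fed level. Her pilot could conceal this, because released protein can make cells look brighter.

The pilot needs three parallel conditions, each for 1 h at 37°C: complete medium, 250 nM Torin1 in medium, and PBS with calcium and magnesium after three washes. She should fix in 3% formaldehyde, permeabilize with 0.1% saponin, and stain for SPG11 with mTOR, using LAMP1 in parallel. From unsaturated confocal images at matched settings, she should count puncta at one threshold in at least 20 cells per condition, over three replicates. Starved cells should gain SPG11 puncta and lose lysosomal mTOR, while drug-treated cells lose puncta and keep mTOR.

For the partner list, she should scale up starved cells against a fed control and analyze any Torin1 sample as a separate perturbation.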